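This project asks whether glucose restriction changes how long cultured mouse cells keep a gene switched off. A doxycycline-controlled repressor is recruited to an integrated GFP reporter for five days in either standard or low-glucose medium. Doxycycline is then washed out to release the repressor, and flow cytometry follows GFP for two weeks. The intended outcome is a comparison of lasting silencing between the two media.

The analysis will begin with the day of washout. Nutrient conditions can alter silencing while the repressor is still bound. In fission yeast, limited evidence indicates that low glucose weakens tethered silencing despite lowering an anti-silencing factor. Whether mouse cells start unequal must be measured here.

1. We will fix the off gate at the 99th percentile of GFP-negative cells and compare whole pre-washout distributions between media, alongside unsilenced controls in each medium.
2. If they match, we will calculate retention as the final off fraction divided by the initial off fraction. We will plot it against both days and doublings, since slow division can exaggerate persistence.
3. If they differ, we will report altered initial silencing and leave inheritance unresolved. The ratio cannot make different starting chromatin equivalent, so it would confuse weak silencing with poor memory.
4. If a distinct off population exists, we may sort it before washout, check its repressive marks by ChIP, and follow it with and without doxycycline. Any conclusion will cover that subset alone.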